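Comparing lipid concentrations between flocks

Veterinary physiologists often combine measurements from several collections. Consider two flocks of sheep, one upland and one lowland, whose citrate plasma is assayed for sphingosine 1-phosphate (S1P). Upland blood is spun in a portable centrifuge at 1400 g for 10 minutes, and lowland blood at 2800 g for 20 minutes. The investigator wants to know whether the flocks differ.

Plasma S1P can fall and then rise as centrifugation intensifies. Moderate spins can eliminate the large platelet contribution, whereas long, hard spins may add a little, perhaps from deformed erythrocytes. Assuming that the portable centrifuge inflates readings may thus reverse the true bias.

Platelet clearance varies by laboratory, so lower readings from the portable protocol are expected only after counts show both preparations depleted. The pattern rests on mixed human evidence and needs checking in sheep. Process individual animals' blood both ways, then multiply the lowland mean by exp(mean(ln(moderate/hard))) before comparing flocks.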